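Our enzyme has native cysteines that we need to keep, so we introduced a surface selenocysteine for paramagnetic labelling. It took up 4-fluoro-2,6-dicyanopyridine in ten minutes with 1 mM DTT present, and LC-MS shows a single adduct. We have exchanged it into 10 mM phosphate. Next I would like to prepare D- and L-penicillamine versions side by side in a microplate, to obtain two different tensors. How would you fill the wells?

Most people would start with a few millimolar penicillamine in the existing buffer, as other cyanopyridine ligations suggest. Expect unfinished tags from that. Selenium speeds up attachment to the protein, but the subsequent nitrile condensations still call for salt and a great deal of aminothiol. Even with salt, they tend to stop after one addition below 100 mM.

Give each well final concentrations of 0.5 M D- or L-penicillamine, 300 mM NaCl, 50 mM Tris-HCl, 10 mM TCEP and 50 µM enzyme. Add the NaCl deliberately, since your phosphate buffer supplies none. Adjust the mixture to pH 7.5 before the enzyme goes in, then hold it at 25 °C for half an hour.

On LC-MS, a finished tag is 264 Da heavier than your current adduct, whereas a single condensation adds 132 Da. If a well lags, verify its salt and penicillamine concentrations before incubating longer.

The evidence for the size of the salt effect is thin. Should your enzyme need gentler treatment, use spare wells for time courses at several concentrations of each ingredient.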